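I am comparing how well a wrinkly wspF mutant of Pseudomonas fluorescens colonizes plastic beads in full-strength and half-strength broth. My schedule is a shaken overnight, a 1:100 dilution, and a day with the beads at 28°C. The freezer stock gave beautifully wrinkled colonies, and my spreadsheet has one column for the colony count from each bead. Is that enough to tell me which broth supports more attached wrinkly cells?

Split that column into smooth and wrinkly counts, and fill in both for every inoculum and every bead. Even with a uniform starting streak, something like a third of the harvested colonies may be smooth. The likely reason is that suppressor mutants escape the cost of matrix production and multiply in shaken broth. They can then turn up on beads alongside wrinkly cells.

Grow at least three overnights from separate wrinkly colonies, with no extra passages. Break up the aggregates, plate a sample, and use each culture to seed both broths. At harvest, check dispersal again, because a wrinkly clump gives only one colony and exaggerates the smooth share.

For each type, multiply colonies by the dilution factor and by recovery volume over plated volume. Compare the broths on wrinkly counts, total counts, and smooth colonies as a proportion of all colonies. The inoculum plates show how much mixing preceded your treatment.

My estimate has a narrow basis and may not suit your allele or either broth, so rely on the proportions you measure.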